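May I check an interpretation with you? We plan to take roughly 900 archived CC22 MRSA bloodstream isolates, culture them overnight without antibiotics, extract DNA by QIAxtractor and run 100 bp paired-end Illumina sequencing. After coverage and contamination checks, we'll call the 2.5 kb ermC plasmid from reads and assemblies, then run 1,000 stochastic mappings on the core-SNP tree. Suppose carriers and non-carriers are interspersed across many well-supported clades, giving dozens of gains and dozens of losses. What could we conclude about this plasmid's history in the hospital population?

I'll follow the plasmid from the patient to the tree. It could first disappear during storage or antibiotic-free culture. But small ermC plasmids are multicopy and generally stable over the few tens of generations involved. A false absence would require picking a cured colony or losing the plasmid from nearly the whole culture, since partial loss still leaves plenty of reads. That might affect occasional isolates, but is unlikely to generate this much interspersion. Original erythromycin results, if available, offer an easy check.

Next, total-DNA extraction on silica retains a 2.5 kb circle, and library fragmentation makes it sequenceable. Even with some recovery bias, its copy number works in my favour. An assembler might drop or split an unusually deep contig, but read mapping rescues that. Stray reads from other samples could create false carriers, though their depth would be far below genuine carriage and the coverage checks should expose them.

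Finally, presence becomes a character on the tree. Poorly resolved branches can inflate changes, but interspersion across many well-supported clades would survive local rearrangements. The mappings share one rate model, so I trust frequent turnover more than the exact split between gains and losses.

I would conclude that the plasmid has been repeatedly acquired and lost within this CC22 population, with vertical inheritance between events. I would report the counts as model-based estimates with intervals. They would not identify donors, the transfer mechanism or antibiotic selection, or show that each event occurred inside a hospital.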